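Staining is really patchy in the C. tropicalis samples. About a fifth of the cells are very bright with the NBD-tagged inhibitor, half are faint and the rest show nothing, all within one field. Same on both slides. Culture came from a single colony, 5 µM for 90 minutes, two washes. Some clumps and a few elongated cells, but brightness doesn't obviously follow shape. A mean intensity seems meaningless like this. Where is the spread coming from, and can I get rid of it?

My best bet is that the very bright fifth are dead or leaky, while the faint and blank cells are healthy ones pumping the probe out or losing it in the washes. Variation within one field on both slides points to the cells, and a single colony doesn't guarantee uniform physiology.

These are the causes I'd check, in order:

- Damaged cells take up lipophilic probes heavily, and 90 minutes with an active inhibitor may itself do the damage. Add propidium iodide at about 2 µg/ml, with a heat-killed control and a probe-only sample to check bleed-through. If the bright cells are positive, exclude them and try 1 to 2 µM for 20 to 30 minutes.
- Growth state and efflux vary between cells, especially in overnight cultures. Dilute to OD 0.1, grow to about 0.5, stain in growth medium with glucose present, then wash ice-cold and image promptly. Some tagged azoles barely label C. albicans in buffer, even with glucose, probably because accumulation needs growth. Your probe and species may differ, so if you stained in buffer, compare it with YPD. If 30 minutes without glucose and with 2-deoxyglucose makes the dim cells brighter and more uniform, efflux is probably responsible. Staying dim doesn't rule efflux out, since starvation also stops growth.
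- Clumps or precipitated probe give uneven exposure. Vortex the cells well, dilute the stock into medium before adding it, and shake during staining. Suspect this if you see fluorescent specks or dim clump centres.

The quickest test is to compare your current culture with a fresh exponential one, each with and without probe, and add propidium iodide to all four. That shows whether the damage was already there or came from the inhibitor. Image unstained cells too, since your blank cells may really be above autofluorescence. NBD bleaches quickly, so focus in brightfield and capture its channel first.

You can probably remove much of the spread, but some will remain. Outline a few hundred single cells in brightfield so the blank ones count, and report the live-cell median and distribution alongside the percentage damaged. If distinct live populations persist across three independent cultures, treat that as a result and report the fraction in each, ideally by flow cytometry.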